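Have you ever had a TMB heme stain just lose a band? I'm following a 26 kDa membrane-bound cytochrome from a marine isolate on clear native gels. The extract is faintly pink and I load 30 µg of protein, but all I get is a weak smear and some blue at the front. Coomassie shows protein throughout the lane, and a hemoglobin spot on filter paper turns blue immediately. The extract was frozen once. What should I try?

TMB stains can lose a band, and my best bet is that your cytochrome is smeared too thinly to see. Membrane proteins often aggregate or migrate poorly on clear native gels, and 30 µg of faintly pink extract contains little heme. The blue front may be free heme, while the hemoglobin spot only shows that the reagents work.

Run SDS-PAGE next with 50 to 100 µg of extract and about 0.5 µg of horse cytochrome c as a control. Omit DTT and mercaptoethanol, and don't boil. Soak in three parts fresh 6.3 mM TMB in methanol to seven parts 0.25 M sodium acetate, pH 5, for an hour in the dark, then add peroxide to 30 mM. Photograph within 30 minutes, since bands can fade.

A 26 kDa band points to covalently bound heme c and a native separation problem. Solubilize in 1% DDM, lower the salt to about 50 mM, ultracentrifuge, and add 0.05% deoxycholate and 0.01% DDM to the cathode buffer.

If only the control stains, you have either too little cytochrome or a b-type that sheds its heme. A dithionite-reduced minus oxidized spectrum distinguishes c (near 550 nm) from b (near 560 nm). Enrich a scarce protein by ion exchange, or follow a b-type spectrally. One freeze is a less likely culprit, but run fresh extract alongside if you can.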